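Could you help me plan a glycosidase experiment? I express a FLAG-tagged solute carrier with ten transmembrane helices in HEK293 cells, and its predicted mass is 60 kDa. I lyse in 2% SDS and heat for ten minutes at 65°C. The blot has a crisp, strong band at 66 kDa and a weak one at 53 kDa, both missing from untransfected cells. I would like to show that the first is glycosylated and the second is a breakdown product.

What stands out is that ten helices went straight into hot SDS. Even 65°C can convert most of such a protein into a crisp aggregate band, which untransfected cells would also lack. Your 66 kDa band, about 25% above the other, fits that possibility. The 53 kDa band could be intact glycosylated monomer, running fast through atypical SDS binding.

Settle this before digesting anything. Freeze-thaw cells with protease inhibitors and pellet the membranes (100,000 g, 30 minutes, 4°C). Solubilize overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside, then spin again. Leave the supernatant in reducing SDS buffer overnight, unheated, and run it next to your usual lysate.

If 53 gains as 66 fades, suspect aggregation. Confirm by holding mild extract at 37°C for 0 to 2.5 hours, during which aggregates should accumulate. If 66 persists unchanged, it may be a real modified form.

Then try Endo H and PNGase F on mild extract denatured at 37°C, alongside a mock digest. Check whether 53 is full length with antibodies against both ends.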